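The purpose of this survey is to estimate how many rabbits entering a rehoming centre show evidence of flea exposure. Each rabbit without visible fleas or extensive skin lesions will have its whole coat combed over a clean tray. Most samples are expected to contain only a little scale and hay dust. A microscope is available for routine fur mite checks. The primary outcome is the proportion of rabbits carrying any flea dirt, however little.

A proportion based only on slides could be too low, because isolated fragments are easily overlooked in oil. In dogs, wet paper reveals considerably more lightly contaminated samples.

Every sample will therefore be cleared of hair and bloody crusts and halved while dry. One half will be scattered on white blotting paper, given three drops of water, dried for ten minutes, tapped from behind and inspected for reddish halos. The other will be mounted in liquid paraffin and scanned completely at ×40 total magnification, under moderate light with the condenser lowered, for dark red, comma-shaped or round particles and for mites.

A rabbit will count as positive if either half shows at least one halo or characteristic particle. The estimate will be the sum of paper-only, slide-only and double positives, divided by the number tested.

Because paper's advantage may not extend to rabbits, we will also report those three counts separately. Paper-only positives will prompt a check for bleeding skin. Without a reference standard, the counts will describe relative yield rather than sensitivity.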